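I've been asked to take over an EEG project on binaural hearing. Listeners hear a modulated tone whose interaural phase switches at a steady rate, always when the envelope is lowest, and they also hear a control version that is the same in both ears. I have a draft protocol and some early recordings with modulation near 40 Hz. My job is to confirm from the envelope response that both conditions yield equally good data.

My instinct is to expect matching peaks, or perhaps a smaller one with switching, since a single phase change briefly suppresses the 40 Hz response. But what else is in that bin? Regular switches at envelope minima make the modulation rate a whole multiple of the switch rate. The switching response isn't a sine wave, so one of its harmonics must sit there too. With typical settings, I should actually expect a slightly larger peak, with nothing wrong in the recording.

So my main edit to the protocol is to modulate near 80 Hz, where those harmonics have mostly faded.

For the early files, I'll use whole switching cycles per epoch, average the complex spectra, and look one switch rate above and below the envelope peak. If switching produces peaks there comparable to the gap between conditions, I'll take envelope strength from controls and quality from nonharmonic noise and rejection rates. Subtracting magnitudes would ignore phase.

The explanation isn't proven and the evidence is narrow, so I'll check the direction in our own listeners.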